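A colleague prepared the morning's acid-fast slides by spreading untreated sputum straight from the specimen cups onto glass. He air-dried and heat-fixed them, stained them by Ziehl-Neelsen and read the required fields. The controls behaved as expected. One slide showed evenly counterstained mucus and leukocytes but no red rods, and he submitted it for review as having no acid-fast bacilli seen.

His reading stands. Heat fixation is a particular weakness for smears of liquid cultures, where albumin holds cells poorly unless UV-C exposure follows the heating. This slide was made directly from sputum, and its mucus and leukocytes show that the material stayed in place. There is no reason to add UV, which can weaken acid-fast staining and would need separate validation on direct specimens. He should issue the report and continue with the usual culture or molecular testing, since a negative smear does not exclude infection.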